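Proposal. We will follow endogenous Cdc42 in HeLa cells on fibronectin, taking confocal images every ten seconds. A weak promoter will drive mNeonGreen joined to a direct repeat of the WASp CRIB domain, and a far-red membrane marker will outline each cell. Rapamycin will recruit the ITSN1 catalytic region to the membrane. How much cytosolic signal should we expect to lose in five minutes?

Review. Changes in cell shape can mimic relocation, but your membrane marker will let you recognise those. My concern is the doubled binding domain in a probe that must stay free until its target appears. Duplication can tighten every interaction a domain makes, so a contact too feeble to matter in one copy may hold a pair in place.

For WASp, that contact could be with phosphoinositides, although nobody should treat this explanation as tested. The behaviour itself is known, qualitatively and for one construct: adjacent WASp CRIB domains give a plasma membrane rim in resting HeLa cells, even from a weak promoter. I can't give you a percentage, but expect a rim in your first frame and probably a reduced response, which you could mistake for Cdc42 being active already.

Please propose three other constructs: a single domain, a CRIB–fluorescent protein–CRIB sandwich, and one domain on dimericTomato. The last two partly prevent prelocalization. Compare each with free fluorescent protein at rest, then calculate depletion as 100 × (1 − after/before) from background-corrected intensities. Expect about 15%, 20% and 30% respectively, and make the dimer your first choice.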